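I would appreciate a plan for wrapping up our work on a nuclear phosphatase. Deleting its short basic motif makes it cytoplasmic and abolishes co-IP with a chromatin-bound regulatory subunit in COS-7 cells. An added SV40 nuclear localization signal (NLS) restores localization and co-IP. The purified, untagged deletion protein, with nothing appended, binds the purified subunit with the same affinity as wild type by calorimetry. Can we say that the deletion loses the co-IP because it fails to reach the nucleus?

Yes, that reading is sound. An NLS rescue is ambiguous when the only deletion protein seen to bind also carries the added signal, because one basic motif might be replacing the other in the complex. Your calorimetry used a protein with neither motif, and it bound normally. There is no lost binding contribution for the SV40 signal to replace, so you do not need point mutants within the motif to separate binding from import.

Finish with the standard rescue figure. Show images of wild type, the deletion and the NLS-bearing deletion with a nuclear counterstain. Run their co-IPs together, including inputs, recovered bait and an empty-vector control, and repeat with independent transfections. Put the two binding curves beside the blots, and state in the legend that the purified deletion carried no added sequence.

You can then report that the motif is required for nuclear localization and dispensable for binding this subunit, and that restoring import restores association in these cells. Keep the claim to this partner and the conditions you tested.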